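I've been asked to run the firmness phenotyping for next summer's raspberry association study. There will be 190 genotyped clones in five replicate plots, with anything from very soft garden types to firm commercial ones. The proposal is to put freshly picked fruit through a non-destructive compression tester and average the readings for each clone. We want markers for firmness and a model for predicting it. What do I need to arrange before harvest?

First I need to find out which measurement carries the most genetic information. In strawberry families running from soft to very firm, trained people scoring skin and flesh uncover marker associations that a compression tester misses, even though scores and readings correlate. Nobody knows why. It isn't established for raspberry, so I can't assume fingers will win here, but I also can't approve the machine just because it is objective or agrees with how the fruit feels.

That means collecting both kinds of data while I have fruit.

Before harvest, I'll train the assessors on common nine-point scales, one for fragile to strong skin and one for soft to firm flesh. I'll have to see whether they can tell those apart on a raspberry.

Three ripe berries per plant in each of five replicates works for strawberry, so I'll borrow that as a starting point. Each berry will go through the tester on picking day and then to an assessor, in that order, so the machine gets unsqueezed fruit. The sheet needs clone, block, date and assessor. Training doesn't remove differences between people on strawberry skin, and I should allow for them here.

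For each trait I'll fit a mixed model, use likelihood ratios to test date, assessor and block, and keep adjusted clone means weighted by replication.

Two numbers will decide the matter. One is broad-sense heritability, Vg/(Vg + Ve/r), with Vg the variance among clones, Ve the residual variance and r the replicate count. The other is predictive ability, which I'll get by correlating genomic predictions with held-out clone means across 100 random 80:20 splits.

Scoring doesn't guarantee associations. If everything looks weak, I'll revisit our replication and how widely the clones really differ. Otherwise, the scores lead unless the tester matches them on both numbers in our raspberries. I'll book the assessor training now.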